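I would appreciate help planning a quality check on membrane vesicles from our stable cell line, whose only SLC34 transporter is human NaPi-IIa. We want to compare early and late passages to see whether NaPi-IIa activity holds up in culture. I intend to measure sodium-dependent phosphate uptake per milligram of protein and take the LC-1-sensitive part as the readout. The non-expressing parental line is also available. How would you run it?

LC-1 needs a companion inhibitor when other SLC34 transporters may share the membrane, since it blocks all three. Human kidney brush border vesicles are such a case. There it removes approximately 20–40 percentage points more sodium-dependent uptake than the NaPi-IIa-selective BAY-767, and using it alone likely overestimates NaPi-IIa. Your line has no NaPi-IIb or NaPi-IIc for it to act on, so your readout is appropriate.

Prepare vesicles from both passages and from the parental cells in the same way. Give matched portions either 100 µM LC-1 or vehicle, with a final DMSO concentration of 1%. Time the uptake for 10 seconds at 25°C and pH 7.4, using 125 mM NaCl in one set of tubes and 125 mM KCl in another.

Normalize to protein, take the potassium result away from the sodium result, and remove the corresponding parental background. Then subtract the LC-1 value from the vehicle value. Report that difference as NaPi-IIa activity and compare your passages as planned.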